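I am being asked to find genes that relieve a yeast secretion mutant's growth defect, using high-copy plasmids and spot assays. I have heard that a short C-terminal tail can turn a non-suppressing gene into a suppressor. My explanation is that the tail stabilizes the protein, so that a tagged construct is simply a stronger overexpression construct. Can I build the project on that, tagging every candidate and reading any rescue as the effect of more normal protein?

I cannot assume that. The effect itself is established for Sgv1, with a Myc or vector-derived tail, in H3K36R yeast on caffeine. My explanation is only a possibility. A tail might change how much protein accumulates, but it might instead disturb regulation. For my candidates, the known case is a reason to check tagged constructs, and it gives no assurance that tags will boost them.

Fortunately, the control works under either explanation. I will clone each candidate full-length and untagged, with its native promoter and 3′ UTR, in the same vector. It will share plates with empty vector, the tagged version and any original library plasmid. I will also sequence both library junctions and translate any frame entering the vector to its first stop.

Where only altered versions rescue, I will rebuild the library variant and a full-length version with an unrelated tail, keeping promoter and 3′ UTR fixed. Comparing tailed and untagged protein levels will then address my stability idea.

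I will reserve the term dosage suppressor for genes that rescue comparably without a tail.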